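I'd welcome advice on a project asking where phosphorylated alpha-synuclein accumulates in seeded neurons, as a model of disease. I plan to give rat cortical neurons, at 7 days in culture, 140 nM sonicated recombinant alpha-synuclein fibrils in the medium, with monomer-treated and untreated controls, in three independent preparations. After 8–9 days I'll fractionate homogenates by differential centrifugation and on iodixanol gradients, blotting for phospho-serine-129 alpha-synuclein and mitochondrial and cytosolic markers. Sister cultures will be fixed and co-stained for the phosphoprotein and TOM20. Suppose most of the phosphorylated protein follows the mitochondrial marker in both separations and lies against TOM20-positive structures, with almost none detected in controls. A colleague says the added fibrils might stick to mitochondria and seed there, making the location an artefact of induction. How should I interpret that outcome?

The natural reading is that phosphorylated alpha-synuclein accumulates at mitochondria in these neurons. Following the marker on a density gradient argues against aggregates merely pelleting alongside them, and the fixed cells show that the association existed before homogenization.

Your colleague's idea would undo this if you were mainly detecting the inoculum, or if the method forced fibrils onto mitochondria. However, recombinant fibrils start unphosphorylated, and after 8–9 days the phospho-serine-129 signal comes predominantly from the neuron's own recruited protein. You also add the fibrils to the medium, so they must enter by the cell's uptake routes, largely endocytosis, before meeting any mitochondrion. If some then lodge there and seed, that would be a mechanism for the accumulation in the very process you set out to model. Whether patient neurons behave alike is a separate question, as with any culture model.

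The straightforward interpretation holds: in seeded cortical neurons, most phosphorylated alpha-synuclein is associated with mitochondria, wherever the first seeding event occurred.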